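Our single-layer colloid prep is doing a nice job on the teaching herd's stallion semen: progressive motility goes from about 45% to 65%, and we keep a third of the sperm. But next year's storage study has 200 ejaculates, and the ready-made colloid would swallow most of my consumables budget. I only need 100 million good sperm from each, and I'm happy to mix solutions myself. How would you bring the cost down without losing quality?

I'd scale down first, since you only need to process a small part of each ejaculate. At one-third recovery, 300 million sperm gives you 100 million, so loading 400 to 450 million leaves a margin. If you mean 100 million progressively motile sperm, load about 600 million.

1. Extend the semen to 100 million per ml and layer 4 to 4.5 ml over 4 ml of colloid in a 15 ml conical tube. Spin at 300 g for 20 minutes in a swing-out rotor with the brake off. One tube per ejaculate uses 800 ml for the whole study. If that load reduces yield or quality, split it between two tubes.

2. If that is still too expensive, dilute a concentrated silane-coated silica colloid yourself, or use Percoll, which is often cheaper. Mix nine parts Percoll with one part 10x HEPES-buffered saline, then dilute this stock with sperm medium, trying 70% and 80%. Aim for pH 7.2 to 7.4 and 300 to 320 mOsm/kg. The lighter layer usually recovers more sperm but selects less strictly. A litre should cover the study at one tube each, including a pilot.

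3. Remove everything above the pellet, transfer it to a clean tube with a fresh pipette, and wash once in extender. Changing tubes avoids picking up rejected cells from the wall.

4. Before committing, split about six ejaculates from at least three stallions between your current method, the small commercial prep and the homemade version. Compare yield, motility and membrane integrity immediately and at your longest storage time, because damage may only appear later.

Percoll batches can vary in endotoxin content, so buy one lot, test it and prepare it aseptically. If the sperm store less well, stay with the commercial colloid in small tubes. Swim-up is cheaper still, but its recovery is generally too low to make this number convenient.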